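Seeing binding only halved, a hurried biochemist might decide that a chemically modified transporter still partly works. Yet when the modification site faces into the cell, many copies may simply be untouched. Detergent lets the reagent through the membrane and exposes its real effect.

A bioprocess engineer might equally write off a productive bacterial culture because acid extraction finds almost no peptide. The product is probably inside membrane vesicles, and appears on a gel after detergent treatment. Both readings mistake inaccessibility for a small answer.

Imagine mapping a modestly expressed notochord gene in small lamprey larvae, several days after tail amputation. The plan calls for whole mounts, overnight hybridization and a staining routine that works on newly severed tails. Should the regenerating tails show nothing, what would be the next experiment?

Healed skin and the notochord's sheath could act like the membranes above, concealing RNA and suggesting that the gene is off. For lampreys this remains a hypothesis, which hybridizing on sections should settle.

If sections show signal, retune the whole-mount method on healed tails, preserving their structure. Xenopus offers a starting recipe. There, fresh-cut conditions can miss notochord expression within a day, and it is recovered using 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and around 24 hours in BM Purple with levamisole. Adjust digestion until whole mounts agree with sections and sense controls remain clear.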